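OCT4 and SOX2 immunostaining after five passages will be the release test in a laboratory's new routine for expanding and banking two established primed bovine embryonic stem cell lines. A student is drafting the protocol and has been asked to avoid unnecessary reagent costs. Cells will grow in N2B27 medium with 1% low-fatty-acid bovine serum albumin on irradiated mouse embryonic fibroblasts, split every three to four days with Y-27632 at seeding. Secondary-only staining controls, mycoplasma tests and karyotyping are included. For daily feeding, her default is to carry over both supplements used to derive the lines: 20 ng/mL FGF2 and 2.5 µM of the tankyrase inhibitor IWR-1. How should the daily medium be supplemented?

Your lines were derived with FGF2 and IWR-1, so the question is whether either was needed only to establish them, or is now supplied by something else in the culture.

IWR-1 might look like a derivation aid, since conventional human primed cells grow without it. However, it stabilises AXIN and restrains canonical WNT signalling, which pushes primed bovine cells towards differentiation. That inhibition is reversible, and establishing a line does not remove its ability to respond to WNT made by the cells or their feeders. Neither N2B27 nor albumin replaces this activity, and Y-27632 mainly supports survival at seeding. Withdrawal would therefore risk losing the state you want to bank.

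FGF2 is the more tempting saving, because fibroblast feeders supply growth factors. But primed self-renewal generally depends on continuing FGF and activin-type signalling, and feeder output varies with batch, density and time after plating. Nothing you describe shows that your feeders would supply enough alone. FGF2 also loses activity quickly at 37°C, which favours daily replacement.

Could keeping either cause trouble in this medium? Albumin can bind small molecules, but that would lower free IWR-1, which argues against reducing the dose. Tankyrase also has roles at telomeres and in mitosis, but these lines were established at this same concentration, and your karyotyping addresses gross chromosomal changes. The secondary-only controls and mycoplasma tests cover background staining and a common hidden cause of poor growth.

That leaves cost. A 500 mL bottle needs 10 µg of FGF2 and about 0.5 mg of IWR-1, enough for 250 feeds of a well at 2 mL each. Dropping one would save something, but you would first need a comparison over several passages in both lines, with its own medium, feeders and labour. OCT4 and SOX2 staining at passage five would not alone establish equivalence, because cells can retain both while their growth or differentiation capacity shifts. It is much better suited to checking cells kept under the signals they were derived with.

Keep the student's default, and supplement the daily medium with both 20 ng/mL FGF2 and 2.5 µM IWR-1.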